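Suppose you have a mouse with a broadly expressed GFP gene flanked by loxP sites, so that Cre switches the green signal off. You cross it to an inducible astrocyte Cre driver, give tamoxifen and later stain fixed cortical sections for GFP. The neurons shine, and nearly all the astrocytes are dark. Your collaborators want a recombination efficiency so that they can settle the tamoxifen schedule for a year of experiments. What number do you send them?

You cannot send one yet. Counting dark astrocytes as recombined assumes that they would have stained without Cre. Yet in aldehyde-fixed brain, astrocytes can contain GFP and barely stain, probably because fixation hides epitopes. The neurons stay bright and reassure you, while every missed astrocyte inflates your efficiency.

So first show that you can see astrocytic GFP in reporter mice lacking Cre, and do it by comparing heated with unheated tissue. Take neighboring 50 µm sections from those mice, your experimental mice and mice with no GFP gene. Wash them. Put half from each animal in 0.1 M Tris at pH 8.0 with 50 mM glycine, and heat at 80°C for 15 minutes. That is the step to write down, and it comes before blocking.

Cool them and rinse in 0.1 M phosphate buffer. Both halves now get 12 hours at 4°C in phosphate buffer containing 0.4% Triton X-100 and 10% horse serum. They spend another 12 hours at 4°C in that mixture with rabbit anti-GFP and a marker antibody from a different host, starting at 1:1,000. Use NeuN for neurons, and supplement GFAP with SOX9 or S100β, since GFAP overlooks many cortical astrocytes. Wash, give fluorescent secondaries at 1:1,000 overnight at 4°C, wash and mount. Read the antibody signal, as heat can weaken GFP's own glow.

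Keep the confocal settings sensitive and constant. Let the GFP-free tissue in each treatment set its threshold, and inspect morphology and markers for damage. Then, region by region, divide double-positive cells by all marker-positive cells.

Did heating raise that fraction while GFP-free tissue stayed blank? Then heat everything. If it added nothing, omit it. You have to check, because the evidence is slim and offers no correction factor. Only when astrocytes without Cre stain reliably can their darkness with Cre count toward your efficiency.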